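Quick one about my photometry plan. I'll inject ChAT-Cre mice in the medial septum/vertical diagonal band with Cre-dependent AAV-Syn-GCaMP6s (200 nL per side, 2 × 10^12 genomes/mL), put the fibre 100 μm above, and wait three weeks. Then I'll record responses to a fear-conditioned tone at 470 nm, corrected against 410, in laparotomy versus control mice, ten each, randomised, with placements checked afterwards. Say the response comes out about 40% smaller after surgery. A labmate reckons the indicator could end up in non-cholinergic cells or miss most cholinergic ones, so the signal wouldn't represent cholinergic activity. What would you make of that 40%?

For your labmate to be right, a sizeable share of the fluorescence would have to come from the wrong cells. The synapsin promoter is active across neurons, but the construct needs Cre, and ChAT-Cre targets septal cholinergic cells well. Cre-independent leak is mainly a concern at high titres, and at your modest dose it should be faint beside the properly labelled cells. Your volume and three-week wait are ordinary for good local expression.

Nor do you need to label every cholinergic neuron. Photometry averages a sample near the fibre, and ΔF/F largely normalises how many are labelled. Both groups get the same injection and are randomised, so variable coverage should add scatter without favouring either. The 410 correction and placement checks cover movement and missed targets, and a ChAT stain on those sections would document specificity.

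Assuming the difference is statistically sound across mice, I'd take it at face value: after laparotomy, the calcium response of medial septum/diagonal band cholinergic neurons to the conditioned tone is about 40% smaller.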